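An antibody sold as specific for one splice isoform can pull down a second isoform too. In human cell lysates, the anti-LAMP2B tail antibody Abcam ab18529 precipitates substantial LAMP2A, while anti-LAMP2A ab18528 shows no apparent cross-reaction. CD63 and Alix co-precipitate with LAMP2A and also turn up faintly in the anti-LAMP2B pulldown, so trusting the label risks crediting LAMP2B with LAMP2A's partners. The likely explanation is that the antibody binds LAMP2A directly and LAMP2A brings those partners along, although the faint bands could instead be carryover in incompletely dissolved membrane. Be alert whenever you assign partners using an antibody against a short region that differs between related isoforms, especially when a weak hit comes down strongly with the other isoform.

1. Before assigning partners, run your anti-LAMP2B lot beside anti-LAMP2A and matched IgG pulldowns from equal portions of lysate. Blot the input and every eluate for your candidate and specifically for LAMP2A, because a pan-LAMP2 antibody recognizes both isoforms. If LAMP2A exceeds the IgG background in the anti-LAMP2B eluate, treat that pulldown as mixed.

2. For a mixed pulldown, the first thing to try is repeating it in cells that lack only LAMP2A. Confirm that LAMP2B and your candidate remain in the input. A partner that still comes down above background does not need LAMP2A to get there.

3. Until then, leave partners shared by the two pulldowns unassigned. Report that they co-precipitate with an anti-LAMP2B antibody that also recovers LAMP2A.

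The two antibodies are not interchangeable. Used to capture intact endosomes without detergent, they enrich different populations, with more TSG101 and VPS4B for anti-LAMP2B and more CD63 and Rab31 for anti-LAMP2A. They therefore support that comparison of relative enrichment, though it does not establish pure capture. The cross-reaction is known in one cell line and may extend to other lots, cell types and isoform antibodies, so run the equivalent check on yours. If your question concerns total LAMP2, go ahead with a pan-LAMP2 antibody. If it concerns which isoform a partner belongs to, blot the eluate for the other isoform before you name the complex.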